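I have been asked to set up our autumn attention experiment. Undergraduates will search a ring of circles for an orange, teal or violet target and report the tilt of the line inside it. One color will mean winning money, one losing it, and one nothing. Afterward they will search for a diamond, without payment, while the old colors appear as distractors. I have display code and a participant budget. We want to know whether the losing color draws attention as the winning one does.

Above all, I must attach the loss to correct answers and score errors and timeouts as zero for every color. Fining misses more heavily would make finding the losing color profitable, so any capture might reflect reward.

Correct loss responses will cost 10¢ on 80% of trials and earn 10¢ otherwise. Gain reverses those odds, and neutral pays nothing. I'll counterbalance colors and pilot 600 trials with a $10 balance and an 800 ms deadline, saying only that money can be won or lost.

Won't people stop answering? They largely continue, though somewhat less accurately. To equalize successful selections, I'll always present the color with the fewest correct responses, breaking ties randomly.

At test, I'll confirm gain capture against the trained neutral color, compare gain with loss, and compute a Bayes factor for loss against neutral. A null won't settle whether there is suppression.

Finally, I'll ask what determined their earnings, counting any mention of color as awareness, and test its interaction with distractor condition. Deliberate withholding predicts loss capture, especially in aware participants.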